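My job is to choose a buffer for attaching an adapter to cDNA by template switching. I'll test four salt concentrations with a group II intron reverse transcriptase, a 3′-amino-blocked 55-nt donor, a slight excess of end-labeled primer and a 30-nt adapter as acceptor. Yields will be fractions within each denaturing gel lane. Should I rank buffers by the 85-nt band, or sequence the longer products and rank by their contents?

Uneven loading is the obvious worry, but fractions within a lane cancel it.

What bothers me more is letting one position stand for one substance. Whatever shares that position gets added to the thing I hoped to see. In magnetic resonance spectra of mouse lumbar cord, a peak conventionally called myo-inositol is probably mostly glycine, so its rise can be credited to the wrong metabolite.

My equivalent of glycine is cDNA without adapter. This enzyme can enter a second donor internally or at its blocked end, and free primer can apparently initiate at template ends. An internal jump could land right at 85 nt. If salt affects these routes, which I don't know, the brightest band could pick the wrong buffer.

So I'll sequence. For each buffer I'll cut out all the longer regions, amplify without relying on adapter sequence, and collect about 100 independent reads apiece. I'll rank on the intensity attributable to complete donor copies continuing into adapter, and treat close scores as ties.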